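A Nissl stain is meant to show every neuron in a section, so that we can ask how many received a gene. After heavy spinal dosing with a vector, though, some of the brightest recipients lose the stain, possibly because overexpression disrupts protein synthesis. Delivery is understated. A marker that needs healthy cells misses the overwhelmed ones.

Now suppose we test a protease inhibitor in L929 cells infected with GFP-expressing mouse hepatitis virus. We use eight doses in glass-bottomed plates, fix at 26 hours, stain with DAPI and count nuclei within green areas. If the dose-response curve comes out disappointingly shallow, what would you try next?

Again we are asking injured cells to identify themselves, and the most injured are least able to. Here GFP itself is the failing marker, and the missed cells are syncytia, masses fused by the virus. They are probably commonest without drug, which would lower our reference value and flatten the curve. We might abandon a good inhibitor.

In this system, GFP peaks around 20 to 24 hours. Dying cells then rapidly go dark, and some syncytia stay attached, their nuclei scored as uninfected. So return to the DAPI images and find those clusters with the green channel switched off. Check your settings against hand-marked syncytia and uninfected wells. Repeat with fixation at or just before the peak, and show syncytia, GFP area and cell number at every dose.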